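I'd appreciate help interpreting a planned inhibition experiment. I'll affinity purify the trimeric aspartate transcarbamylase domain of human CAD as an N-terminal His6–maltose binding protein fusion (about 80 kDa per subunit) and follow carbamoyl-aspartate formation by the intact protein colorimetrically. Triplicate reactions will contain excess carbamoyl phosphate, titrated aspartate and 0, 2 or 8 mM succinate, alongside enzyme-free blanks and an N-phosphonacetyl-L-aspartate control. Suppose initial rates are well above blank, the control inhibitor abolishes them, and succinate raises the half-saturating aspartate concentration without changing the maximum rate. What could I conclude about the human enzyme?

This assay and the classic interpretation of succinate inhibition come from the E. coli enzyme, and they rely on assembled catalytic trimers and on carbamoyl phosphate binding first to prepare the aspartate site. The human domain shares that architecture and mechanism, but could your bulky tag prevent assembly? Each active site needs residues from two neighbouring subunits, so free monomers would be essentially inactive. Robust activity abolished by N-phosphonacetyl-L-aspartate therefore indicates properly formed sites. Any unassembled fraction would lower specific activity without producing a succinate-dependent shift.

A simple hyperbolic fit is a less safe assumption, because the human domain can show cooperativity and inhibition at high aspartate. That could bias a fitted inhibition constant, so use a model that matches your curves, but it is unlikely to create a rightward shift with full recovery of the maximum rate. Interference with colour development would not explain that pattern either, since it would also depress the maximum.

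You could conclude that succinate inhibits the human aspartate transcarbamylase domain competitively with respect to aspartate, most plausibly by occupying the aspartate site of the carbamoyl phosphate-bound enzyme. The tag need not be removed to support that, although potency in full-length CAD or in cells could differ.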